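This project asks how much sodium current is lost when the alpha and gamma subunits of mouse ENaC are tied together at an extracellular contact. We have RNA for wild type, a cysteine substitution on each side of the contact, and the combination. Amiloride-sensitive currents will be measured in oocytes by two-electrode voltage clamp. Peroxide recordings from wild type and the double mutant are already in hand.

Our primary estimate will come from fresh oocytes given 1 µM copper sulfate for about 40 seconds, provided this spares wild type and both single mutants. We must check that, because the dose has support from only one pair. Inhibition must survive washing and reverse after one minute of 10 mM DTT.

Both single mutants will also receive peroxide followed by DTT. A lone engineered cysteine can make peroxide strongly inhibitory, with no recovery in DTT. Wild type lacks that cysteine, so normalizing our existing recordings to it could credit this damage to the crosslink.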